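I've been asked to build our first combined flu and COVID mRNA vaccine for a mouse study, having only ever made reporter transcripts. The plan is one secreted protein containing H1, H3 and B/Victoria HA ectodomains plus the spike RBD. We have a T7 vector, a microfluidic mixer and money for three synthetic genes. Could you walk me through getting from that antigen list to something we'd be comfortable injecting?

I'd spend one gene on B-H3-H1-RBD, one on B-H3-H1 as a control, and hold the third for a redesign, because domain order and folding are your main risks in this roughly 6 kb transcript. If a single protein is negotiable, separate mRNAs are more dependable.

- Put B HA directly after a single signal peptide and RBD last. An antigen ahead of B can lower HAI against B and sometimes its neighbor, even with foldons and long linkers. The reason is uncertain and strains may differ, so check all three responses against your controls.
- Join the antigens with foldons flanked by glycine-rich linkers, defaulting to a long one, about 37 residues, after each foldon. Omit transmembrane segments. Codon-optimize, varying codons between repeats, keep your proven UTRs and encode a tail of about 100 adenosines.
- Subclone each antigen from those genes to provide controls and a fallback mixture, such as equal masses of B-H3-H1 and RBD mRNAs.
- Transcribe with N1-methylpseudouridine and Cap 1, remove double-stranded RNA with cellulose, and confirm integrity by capillary electrophoresis.
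- Transfect HEK293T cells and test the medium at 24 to 48 hours. Require full-length protein and conformation-sensitive antibody binding to all four domains.
- Formulate SM-102, DSPC, cholesterol and PEG-lipid at 50:10:38.5:1.5 molar, N/P 6 and 3:1 aqueous to ethanol flow, with RNA at pH 4. After dialysis, aim for 70 to 120 nm, PDI below 0.2 and encapsulation above 85%. Sterile-filter and check endotoxin.

With animal approval, pilot 1 and 5 micrograms intramuscularly on days 0 and 21, using five or six mice per group, including buffer, B-H3-H1 and mixture controls. Take prebleeds, then measure HAI for each strain and surrogate SARS-CoV-2 neutralization on day 35.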